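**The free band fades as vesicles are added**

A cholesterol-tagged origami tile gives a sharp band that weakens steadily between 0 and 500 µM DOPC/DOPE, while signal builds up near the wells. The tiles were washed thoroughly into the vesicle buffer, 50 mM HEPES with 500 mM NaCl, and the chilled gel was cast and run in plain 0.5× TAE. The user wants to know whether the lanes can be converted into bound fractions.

The usual reading treats band loss as anchoring, which overstates it when magnesium in the sample or gel system bridges DNA to lipids. Here the tiles, vesicles, gel and running buffer are all magnesium-free, so that cause is absent.

Proceed normally. Calculate 1 − I/I₀, where I is each lane's free-band intensity and I₀ is the intensity without vesicles. No buffer change is needed. Labs have had mixed results under these conditions, so make the routine checks that tiles remain folded and untagged tiles stay unshifted at 500 µM lipid.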